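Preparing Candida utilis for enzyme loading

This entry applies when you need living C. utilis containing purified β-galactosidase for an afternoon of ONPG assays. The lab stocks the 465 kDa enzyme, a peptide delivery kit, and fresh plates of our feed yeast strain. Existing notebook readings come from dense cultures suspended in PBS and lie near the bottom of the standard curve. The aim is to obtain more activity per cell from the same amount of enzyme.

1. Keep the walls on. Xfect loads intact cells about as well as spheroplasts, so digestion adds work and fragility without demonstrated gain.
2. Harvest from YPD below an OD600 of 1, because growth phase affects uptake.
3. Wash into salt-free 10 mM MES, pH 6.0, at 4 × 10⁷ cells per mL. Buffer matters most, and with young cells you can expect two to three times the standard PBS signal.
4. Allow 4–5 µg of enzyme and Xfect 30 minutes at room temperature to form complexes, then incubate with cells for an hour.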